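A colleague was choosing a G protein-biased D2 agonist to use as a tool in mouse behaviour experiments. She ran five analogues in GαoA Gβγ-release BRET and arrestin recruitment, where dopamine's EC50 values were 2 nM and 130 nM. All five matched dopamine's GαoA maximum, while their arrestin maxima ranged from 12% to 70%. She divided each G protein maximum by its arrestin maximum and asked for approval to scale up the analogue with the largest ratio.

Review: Hold the scale-up, because this ratio may simply select the weakest agonist. Dopamine's large potency shift and the identical GαoA tops indicate a sensor saturated through spare receptors. Even feeble, unbiased agonists should then reach about 100%, leaving the ratio to reward poor arrestin recruitment. In brain tissue, her choice might activate both pathways weakly.

Confirm that read times matched and GRK2 levels were controlled, then refit each pathway globally:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Here A is concentration, τ is efficacy and KA is the functional dissociation constant, with system maximum Em and slope n shared across agonists. Subtract dopamine's log(τ/KA) from each analogue's, then subtract the arrestin result from the GαoA result. Advance an analogue as biased only if that value is significantly above zero. Repeat with Gαi1, which also ranks efficacy better. It is possible that none will qualify.

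Reports of GαoA saturation are mixed, so she should also check whether the weak agonist aripiprazole reaches dopamine's maximum in her cells.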